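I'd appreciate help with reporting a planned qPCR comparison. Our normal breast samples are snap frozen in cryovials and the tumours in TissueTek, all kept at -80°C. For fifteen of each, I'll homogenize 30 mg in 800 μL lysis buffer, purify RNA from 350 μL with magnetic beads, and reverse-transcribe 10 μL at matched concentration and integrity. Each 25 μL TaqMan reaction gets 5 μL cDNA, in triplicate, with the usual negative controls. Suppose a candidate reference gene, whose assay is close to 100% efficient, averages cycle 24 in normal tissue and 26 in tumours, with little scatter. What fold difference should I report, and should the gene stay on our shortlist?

Between tissue and lysate, transcript yield can differ because normal breast is fatty and adhering TissueTek adds to the weighed tumour mass. Taking 350 of 800 µL leaves the same fraction behind in both groups, and matching RNA concentration and integrity before reverse transcription removes the differences in yield and degradation.

The embedding medium accompanies only the tumours, so any inhibition would bias the comparison. To explain two cycles, however, it would have to cut reverse transcription yield by 75%, or reduce amplification per cycle by about 5% throughout. Its water-soluble polymers are diluted in lysis buffer, largely discarded with the supernatant and bead washes, and diluted again in both reactions. Carryover that strong is unlikely, and the tight scatter also argues against it, since the amount of adhering medium would vary between specimens. The shift therefore most plausibly reflects transcript abundance.

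At nearly 100% efficiency, two cycles correspond to 2² = 4. The result should be reported as approximately fourfold lower expression in tumours per unit of total RNA, a tumour-to-normal ratio of 0.25. Whether this arises from regulation or from different cell composition, the gene should come off the shortlist, because normalising to it would inflate tumour expression of targets about fourfold.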